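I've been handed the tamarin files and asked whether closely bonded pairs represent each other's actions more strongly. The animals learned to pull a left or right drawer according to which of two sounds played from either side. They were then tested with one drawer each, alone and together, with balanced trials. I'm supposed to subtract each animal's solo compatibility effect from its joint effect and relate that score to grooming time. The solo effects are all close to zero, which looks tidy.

My score depends on what those zeros mean. Nothing in training taught these tamarins to leave a drawer alone. One that always pulls gets 50% on both compatible and incompatible trials, so I would subtract a forced zero and label its whole joint effect social.

Before opening the grooming records, I'll tabulate accuracy and pull rates for the animal's own sound (H) and the other sound (F) in every condition. If H clearly exceeds F, I can continue. If both approach one, the score is uninterpretable.

In that case I'll request go/no-go training with a central speaker, starting with forced-correct trials and rewarding correct waiting as well as correct pulling. We'll lengthen the wait from one second to the full window, advancing after two consecutive 40-trial blocks at 80%, and then collect every condition again.

An effect may then appear without a partner and change all my scores. Evidence for that is thin and labs disagree, so I need our own retest. If the control failed and we can't retest, I'll report that no grooming correlation from these data can establish co-representation.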